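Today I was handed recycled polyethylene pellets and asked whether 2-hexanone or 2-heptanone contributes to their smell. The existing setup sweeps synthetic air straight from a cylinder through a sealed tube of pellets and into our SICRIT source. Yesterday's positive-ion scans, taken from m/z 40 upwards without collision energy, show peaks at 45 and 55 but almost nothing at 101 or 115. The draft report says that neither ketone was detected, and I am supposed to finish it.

I cannot call these ketones absent yet. Cylinder air and plastic supply hardly any water. In such gas, proton transfer can continue from m/z 29, probably N₂H⁺, so hunting for NO⁺ adducts is unlikely to help. The energy released is the difference in proton affinities, about 830 − 494, or roughly 340 kJ/mol. That can destroy nearly all the MH⁺, and 45 and 55 are just the fragments I would expect.

First I will scan a blank from m/z 10. Finding 29 with 30 and 32 would indicate dry chemistry, whereas 37 with 55 would indicate water clusters.

Then comes the change that matters most. I will bubble about three quarters of the inlet flow through pure water, hold that steady for at least eight minutes, and look again for 101, 115 and their hydrates.

I will also fragment any recovered MH⁺ in argon, starting near 20 V. Major fragments shared with yesterday's scans would support my explanation. The mechanism is inferred from a few compounds on one instrument, so I will run both standards in each gas.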